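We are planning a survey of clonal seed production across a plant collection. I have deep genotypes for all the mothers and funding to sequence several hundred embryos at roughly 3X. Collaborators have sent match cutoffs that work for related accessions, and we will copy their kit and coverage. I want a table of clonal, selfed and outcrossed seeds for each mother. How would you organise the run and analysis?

A table built straight from those cutoffs could list an apomictic mother as entirely outcrossing. Some genotypes show enough background mismatch against their own DNA to resemble paternal input, and copying a protocol does not prevent it. Nobody knows how common this is, so measure every mother's baseline.

1. Reserve wells for one to three independent libraries of each mother, sequenced at 3X beside her embryos. These matter most. Add known clones and sexual controls.

2. Retain confident biallelic SNPs with at least 10–12 reads, one per kilobase. Score maternal homozygous and heterozygous sites separately, requiring 50 of each.

3. Inspect replicates mother by mother. Pool those that agree, and model low scorers apart.

4. Fit cutoffs to the controls by fifth-percentile quantile regression, testing coverage and control type.

5. Read passing both as probably clonal, failing both as outcrossed, and failing only the heterozygous cutoff as selfed. Failing only the homozygous cutoff suggests an outcrossed unreduced egg or a similar mate.

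6. Check odd families and borderline seeds by flow cytometry, remembering that about 5% of clones fail each cutoff by design.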